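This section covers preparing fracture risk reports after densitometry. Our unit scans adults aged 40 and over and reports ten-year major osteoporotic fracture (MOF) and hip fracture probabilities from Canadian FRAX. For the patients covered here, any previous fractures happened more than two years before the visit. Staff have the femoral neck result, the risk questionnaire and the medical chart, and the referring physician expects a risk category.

Scale the FRAX output for fracture number and site before assigning a category. The calculator's yes/no question understates risk after multiple or clinical vertebral fractures, even when density is included.

1. Count separate, clinically diagnosed low-trauma fractures, because the count matters most. Omit skull, neck, hand, ankle and foot fractures. The factors are not established for silent vertebral fractures seen only on imaging.
2. Run FRAX with femoral neck density, answering "yes" if any fracture qualifies, since the factors assume this starting point.
3. For two or more fractures, multiply MOF by 1.3 and hip by 1.7, as both are underestimated. Neither fracture needs to involve the hip or spine.
4. Otherwise, for one clinical vertebral fracture, multiply only MOF by 1.3, as no hip correction is supported.
5. Leave everyone else unchanged, including patients with one hip fracture, because FRAX already fits them adequately.
6. Categorize last, since a MOF of 18% can become 23.4%. Record the original values too, because the factors have only internal validation, mostly in women.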